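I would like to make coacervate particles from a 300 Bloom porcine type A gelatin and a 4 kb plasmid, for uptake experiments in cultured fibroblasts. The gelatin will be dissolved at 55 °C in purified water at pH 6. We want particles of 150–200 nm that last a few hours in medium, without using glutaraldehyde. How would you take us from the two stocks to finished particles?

People usually ask first whether gelatin will bind DNA at all, but type A carries a net positive charge at pH 6, so the attraction is there.

I would think harder about where heat falls in the sequence. Warming a structured polymer before it meets its partner changes the building material, whereas warming it afterwards acts on a complex that already exists. The outcomes can be quite different.

With gelatin of about 230 Bloom, mixing at 55 °C gives far more varied particles, at over double the diameter, perhaps because the helices needed for close packing have melted. Yet heating and chilling the assembled particles makes them more durable. Your stronger gelatin may respond similarly, so using it straight from the bath risks missing your size range before stabilization even begins.

Let the dissolved gelatin come down to 37 °C, and warm the plasmid, at 100 µg/mL, to match. Add the DNA to an equal volume of gelatin and vortex at top speed for one minute. For this grade, confirm the choice against 23 and 55 °C, and screen ratios from 20:1 to 100:1, picking one slightly off charge neutrality. Only then apply four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, which take the place of a chemical crosslinker. Count particles before and after four hours in medium at 37 °C. If cycling works for your gelatin, more should survive than in an uncycled portion.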